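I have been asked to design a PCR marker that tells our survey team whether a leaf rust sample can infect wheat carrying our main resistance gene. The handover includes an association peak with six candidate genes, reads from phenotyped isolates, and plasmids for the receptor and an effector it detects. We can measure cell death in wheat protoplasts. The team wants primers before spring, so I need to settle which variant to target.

My first plate must test every candidate allele together with both receptor and recognised effector, looking for rescue from death. The effector could be present in all our isolates, with the peak marking a suppressor active in the infectious ones. Candidate-plus-receptor wells would then all stay alive, and an effector marker would call every sample harmless.

I'll check whether the effector's sequence or expression tracks infection, then confirm that it kills with the receptor. Using a constant effector dose and neutral filler DNA, I'll read viability for receptor only (B), receptor with effector (D), and those two with each allele (S). Rescue within a preparation is (S − D)/(B − D). Candidate-plus-receptor wells stay on the plate to catch ordinary recognition, and receptor-free wells will expose toxicity or reporter effects.

A gene earns a suppressor marker if its allele from infectious isolates rescues, its other allele fails, and neither moves the baseline. Overexpression can mislead, so I'll check those alleles against our recorded phenotypes before ordering primers. Any other variant gets reported as untested.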